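Picture a bacterium too rare to register when you sequence a gut sample. Sort the cells with a sugar-binding protein, and it appears. A routine clean-up deletes it for being absent from the starting material, although it may have emerged precisely because it binds so well.

Now picture two subunits of a membrane complex. Capturing the first brings down the second, but capturing the second fails to return the first, possibly because they separate during handling. Demand both results and you lose a real subunit. Each rule describes the easy positives well, and leaves survivors that seem to vindicate it.

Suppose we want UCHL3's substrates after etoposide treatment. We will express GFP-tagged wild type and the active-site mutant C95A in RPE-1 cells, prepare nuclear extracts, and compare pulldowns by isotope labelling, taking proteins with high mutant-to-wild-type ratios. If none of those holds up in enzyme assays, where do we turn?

Notice that we would have tested only what one rule let through, leaving any exceptions among the rejects. Our rare bacterium, our one-way subunit, is a substrate with a low ratio. Analogy can't tell us that one exists, but qualitative blots point to Ku80. Wild type pulls it down and deubiquitylates it in vitro. C95A collects free ubiquitin instead, which probably obstructs the site. We might abandon the search having discarded our best lead.

A gentler enrichment threshold won't rescue a protein whose preference is reversed. So run GFP alone, and let wild type versus GFP generate its own candidates. Keep those consistently present with wild type and missing with C95A. Confirm binding by endogenous immunoprecipitation, then purify each in ubiquitylated form, wash with 1 M NaCl, and see whether recombinant UCHL3 strips the ubiquitin off.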